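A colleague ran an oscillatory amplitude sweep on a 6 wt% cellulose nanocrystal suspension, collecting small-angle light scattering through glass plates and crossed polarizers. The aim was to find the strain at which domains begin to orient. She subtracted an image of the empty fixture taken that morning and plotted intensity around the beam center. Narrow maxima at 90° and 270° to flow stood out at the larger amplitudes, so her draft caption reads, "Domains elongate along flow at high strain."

The caption is premature because the plates or optics can produce those maxima, even with the polarizers crossed. Her morning image tested one patch of glass. Larger oscillations carry other patches through the beam and also change the sample's birefringence, so neither the subtraction nor the onset at high strain settles the matter.

The essential addition is a series of empty-fixture images at several lower-plate rotations covering the full excursion, preferably with the upper plate turned too. Beam position, polarizers, exposure and gain must match the sweep.

If streaks occur there, she should clean the optics or find a clear position and remeasure. Remaining artifacts should be masked, with sector widths taken from the blanks and held constant across amplitudes. She can then replot the profiles in one fixed q band, treating masked pixels as missing and obscured lobes as unresolved.

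If every blank is clear, and the maxima survive cleaning and reloading and track strain reproducibly, she should keep them as evidence of micron-scale structure. For now, the caption should say that their origin is undetermined.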